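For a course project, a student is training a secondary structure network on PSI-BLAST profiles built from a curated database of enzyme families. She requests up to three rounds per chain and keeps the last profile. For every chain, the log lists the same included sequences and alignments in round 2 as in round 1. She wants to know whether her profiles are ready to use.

**When can keeping only the last profile hurt?** It can hurt when later rounds add distant relatives with different local structure. Stacking raw log-odds from rounds 1 and 2 may then do better, though the evidence is mixed and calls for a check on validation data.

**Does that happen here?** It does not. Her searches converged without adding any sequences, so the first and last profiles rest on the same alignments.

**What should she do?** She should train on the last profiles as planned and evaluate on held-out chains. Stacking would only duplicate information.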